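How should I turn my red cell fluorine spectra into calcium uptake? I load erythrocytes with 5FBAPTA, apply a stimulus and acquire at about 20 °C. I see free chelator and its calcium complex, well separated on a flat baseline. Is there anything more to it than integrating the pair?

**Best answer:** Wash the cells in calcium-free saline, lyse them by freeze-thawing, and take relaxed spectra at 37 °C so you can include a third, broad peak near 7.3 ppm. It seems to be protein-bound calcium complex, invisible at your temperature, and skipping it loses around a third of the chelated calcium.

Use bound fraction = (complex + broad)/(free + complex + broad). Multiply by total chelator concentration and subtract the starting value for uptake. Evidence for that share is limited, so measure yours by running one lysate at both temperatures.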